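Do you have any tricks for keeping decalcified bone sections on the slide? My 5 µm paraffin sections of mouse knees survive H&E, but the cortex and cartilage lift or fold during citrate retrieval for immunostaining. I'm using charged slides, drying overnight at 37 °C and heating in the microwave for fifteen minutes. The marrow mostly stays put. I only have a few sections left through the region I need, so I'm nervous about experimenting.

Drop the microwave, since boiling is probably what's lifting the cortex and cartilage. Bake your remaining slides at 60 °C for a couple of hours before dewaxing, then retrieve in citrate in a 60 °C water bath overnight, tightly covered. Let them cool in the buffer and wash gently.

Try this first on spare sections from outside your region, including the antibody, so you know that both tissue and signal survive.

If they still lift or stain weakly, try enzyme retrieval, such as proteinase K at 10 to 20 µg/mL for ten minutes at 37 °C. For cartilage matrix antigens, pepsin or hyaluronidase is often better.

For future sections, use adhesive slides made for bone, drain them well, and confirm decalcification is complete.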